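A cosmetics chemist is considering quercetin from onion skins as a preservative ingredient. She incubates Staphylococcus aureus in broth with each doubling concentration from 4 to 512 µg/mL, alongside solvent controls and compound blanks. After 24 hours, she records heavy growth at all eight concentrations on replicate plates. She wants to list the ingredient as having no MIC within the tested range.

An MIC exists within a series only if some concentration prevents growth. Excluding one therefore requires growth at every step. The strongest well alone cannot establish this, since certain flavonols inhibit at one dose yet fail at two to four times as much.

Here, every doubling was observed and every one grew, leaving no skipped step to hide a window. Her conclusion follows directly, and she can write "MIC > 512 µg/mL at 24 hours." Quercetin's performance differs between laboratories, so she should test other strains before extending the claim to them.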